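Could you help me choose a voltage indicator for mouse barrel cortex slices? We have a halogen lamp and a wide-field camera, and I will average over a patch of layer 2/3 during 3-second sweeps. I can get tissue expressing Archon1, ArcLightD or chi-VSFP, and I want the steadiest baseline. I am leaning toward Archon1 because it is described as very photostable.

That reputation comes from laser-lit single cells and does not predict drift in lamp-lit tissue. A lamp excites Archon1 weakly, so fading background may dominate your patch. Expect it to be possibly the dimmest and least steady option, losing several percent per sweep, roughly twice as much as ArcLightD, while chi-VSFP loses around one percent. The evidence is thin and the cause untested, so check before committing. Record unstimulated 3-second sweeps with each indicator at your working illumination, calculate 100 × (F_start − F_end) / F_start before filtering, and compare those losses alongside resting brightness.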